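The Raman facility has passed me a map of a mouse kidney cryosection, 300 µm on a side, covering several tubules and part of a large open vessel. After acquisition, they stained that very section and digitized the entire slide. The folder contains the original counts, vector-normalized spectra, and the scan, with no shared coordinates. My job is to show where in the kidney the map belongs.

A hasty overlay could put these tubules on the kidney's outer edge, partly over bare slide, and still have the best mutual information (MI). MI only asks whether labels predict each other, so a tubule cluster sitting on glass earns credit. That stays true if I give background its own class, and it doesn't depend on which spectrometer made the labels. I need restricted mutual information, which makes that pairing costly while letting tissue classes correspond freely.

I'll begin by labeling background 0 on both sides. For Raman, I'll threshold the integrated C–H stretching signal above baseline in the original counts, since normalization removes the intensity difference I need. For the stain, I'll estimate the glass color, subtract it in optical density, and flag whatever is nearly white. Then I'll match pixel sizes and apply k-means to the foreground, trying eight Raman and ten stain clusters.

Each trial position gives me a joint frequency table, background included. From it I get MI, the fraction b that is background in both images, and the fraction m that is background in one alone. I'll maximize

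RMI = MI + m·log(1−α) + b·log(1 + αm/b).

I'll work in bits throughout, set α to 0.25, and treat the final term as zero whenever b is zero. The penalty is soft, so a few wrongly masked pixels won't disqualify the true site.

Rotation may make a full search too expensive. In that case I'll match the map to itself, use each parameter's peak width to space a coarse grid, and successively halve the steps around the leaders. The images themselves stay unchanged.

The approach was developed on infrared data, so I should check it on a Raman field of known position. For this map, I'll require aligned tubules, a small m, and the same answer across cluster counts and α from 0.2 to 0.4. If I can't distinguish the empty lumen spectrally, the penalty will just avoid glass and could push the map off the vessel, so that overlay deserves particular care.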